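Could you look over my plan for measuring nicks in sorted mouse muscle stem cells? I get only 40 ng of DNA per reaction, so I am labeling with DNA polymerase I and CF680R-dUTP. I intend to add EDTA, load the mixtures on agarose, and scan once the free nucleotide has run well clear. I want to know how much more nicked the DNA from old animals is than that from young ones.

Your plan needs one more step, because CF680R-dUTP stocks contain fluorescent impurities that travel with genomic DNA even when free nucleotide runs clear. They would inflate both bands and shrink the apparent fold change with age.

After adding EDTA, spin each reaction through a P30 gel-filtration column and load the flow-through. Treat no-DNA and no-polymerase controls, both with the full dye amount, identically. They should be almost dark at the genomic position; if not, repeat the cleanup. Normalize to the DNA you recover, since losses can differ between columns.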